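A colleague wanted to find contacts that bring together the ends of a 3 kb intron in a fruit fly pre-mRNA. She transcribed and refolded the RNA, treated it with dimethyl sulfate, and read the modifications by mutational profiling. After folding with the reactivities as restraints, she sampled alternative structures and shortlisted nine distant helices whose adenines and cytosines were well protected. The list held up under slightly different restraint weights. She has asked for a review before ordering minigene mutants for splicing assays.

The shortlist suits the dominant structure of the naked RNA, but it is too narrow for a question about splicing. Dimethyl sulfate restraints, like SHAPE restraints, discourage pairing at modified bases. A helix that forms during transcription or needs a splicing factor may be open in her tube. Her sampling and weight changes inherit the same data, so their agreement says little about what is missing.

She should add a fold with no probing restraints, sampling both versions without a distance limit. She should then divide her nine tests among helices found in both, only with restraints, and only without them. Ranking should use pairing probability within each set, since averaging buries helices unique to one run. Above all, she should drop the protection filter: neither modified bases nor a competing local stem disqualifies an unrestrained candidate.

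How often these additions prove real is unknown, so each needs compensatory mutations. With splicing activity scaled to wild type, the restored pair should clearly exceed each single mutant and their product.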